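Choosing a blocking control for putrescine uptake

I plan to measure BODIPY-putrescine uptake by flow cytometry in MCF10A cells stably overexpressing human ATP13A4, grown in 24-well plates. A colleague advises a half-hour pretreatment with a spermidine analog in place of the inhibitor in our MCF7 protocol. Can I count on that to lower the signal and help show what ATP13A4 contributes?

Yes, provided that the analog is methylglyoxal bis(guanylhydrazone), or MGBG. It reduces putrescine uptake in these cells, though not necessarily to baseline. Benzyl viologen, which works in MCF7, gives no detectable drop here and would conceal a transporter effect of tenfold or more.

Apply 10 µM MGBG for 30 minutes, follow with 1 µM probe for 2 hours, and read fluorescence and viability straight away. Run wild-type, inactive D486N and parental cells, each with and without drug. Attribute to ATP13A4 the amount by which wild type exceeds the mutant.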